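An immunologist would naturally assume that replacing glucose with galactose starves activated dendritic cells of energy. Glycolysis does fall, but respiration rises to cover the shortfall, and the growth regulator mTORC1 stays on, appearing independent of glucose. Any process can look dispensable when a second one sustains the thing being measured.

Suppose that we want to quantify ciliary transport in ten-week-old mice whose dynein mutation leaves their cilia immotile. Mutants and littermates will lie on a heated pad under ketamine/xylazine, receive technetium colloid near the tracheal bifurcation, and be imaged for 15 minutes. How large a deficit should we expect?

This assay also disables one process and watches only the end result. Cilia correspond to glycolysis, expiratory airflow to respiration, and clearance to the energy supply. Quiet breathing can keep these mutants at about 80% of the control rate, so total failure may read as a 20% deficit. Airflow matters little when cilia work, which rules out subtracting it as a constant. To reveal the nearly complete deficit, measure without breathing:

1. Euthanize by ketamine/xylazine overdose, confirm death, and keep the body horizontal at 37°C.
2. Immediately deposit about 150 nL of tracer, and begin imaging within 30 seconds.
3. Fit the first five minutes, and express the mutant slope as a percentage of the control slope.
4. Because other laboratories report mixed results, check against a breathing group. Euthanized controls should stay near the live rate, roughly 8–11% per minute, and mutants should fall to about zero.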